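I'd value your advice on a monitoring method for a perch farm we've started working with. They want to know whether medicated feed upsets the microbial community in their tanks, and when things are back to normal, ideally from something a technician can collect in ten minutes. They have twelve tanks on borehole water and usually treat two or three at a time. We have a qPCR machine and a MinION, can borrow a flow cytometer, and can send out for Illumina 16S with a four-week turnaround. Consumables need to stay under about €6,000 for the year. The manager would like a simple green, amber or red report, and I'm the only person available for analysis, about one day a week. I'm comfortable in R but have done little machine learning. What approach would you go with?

I'd use flow cytometry fingerprinting of tank water, compared with untreated tanks on the same day. It's cheap, measures both cell numbers and community change, and needs no machine learning.

Have the technician sample each outlet before feeding, weekly as routine and twice weekly from treatment until recovery. Fix duplicate 1 mL aliquots in about 0.25% glutaraldehyde, using prefilled tubes, and freeze them, ideally at minus 80°C. Also filter about 250 mL and freeze the filter. Run weekly batches with SYBR Green I, beads and constant settings, and analyse them with Phenoflow in R.

Collect six to eight weeks of baseline, then score each tank's distance from the untreated ones. Start with green below the baseline's 95th percentile, amber above it, and red above the 99th twice running. Two consecutive greens count as recovery of the water only, since it may look normal while the fish's skin communities are still altered. Check whether that happens with medicated feed by swabbing treated and untreated fish when the first few tanks return to green. Report ammonia, nitrite and appetite alongside, since a changed community needn't mean sick fish.

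Allow roughly €1,500 for cytometry, €3,000 for Illumina on 60 to 80 filters and swabs to check the colours against real community shifts, and the rest for filters and qPCR.

If cytometer access is unreliable, use qPCR for total 16S and two resistance genes matched to the drug, which is also better if resistance is the main worry. MinION suits occasional urgent identification, but routine runs would swallow your day.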